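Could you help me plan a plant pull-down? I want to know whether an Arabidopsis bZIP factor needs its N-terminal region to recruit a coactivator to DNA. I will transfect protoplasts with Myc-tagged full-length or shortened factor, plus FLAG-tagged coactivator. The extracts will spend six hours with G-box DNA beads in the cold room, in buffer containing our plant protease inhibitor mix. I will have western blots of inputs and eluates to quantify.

A faint coactivator band could lead you to call the N-terminus essential when the shortened factor had simply degraded during those six hours. Your input, drawn before binding, would look normal. This appears to happen to N-terminally truncated Oct4 in Expi293F lysate, and MG-132 appears to prevent it. It is untested for your factor, but the compound is cheap enough to include from the outset.

1. Add a transfection with coactivator alone, so you can measure what reaches the G-box beads without your factor.

2. Make a 10 mg/mL MG-132 stock in DMSO. Dilute it 1:500 into every extract, including that control, for 20 µg/mL alongside your plant mix. Do this before adding beads, and bring the dilution and binding buffers to the same concentration. Stay with MG-132 itself, since it inhibits calpains and cathepsins as well as the proteasome, and the responsible enzyme is unknown.

3. On the first run, reserve part of each extract to receive only the equivalent DMSO. At zero and six hours, remove well-mixed samples of both reactions, beads included, into hot SDS buffer. Probe for Myc and FLAG. This shows how much protein remains in the tube, whether bound or free.

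4. Save your inputs, carry out the binding, and wash every sample the same way. Blot inputs and eluates for both tags.

5. For each sample, calculate bound FLAG divided by input FLAG, and subtract that ratio for the coactivator-only control. This accounts for uneven coactivator expression and background sticking. Compare the constructs at similar Myc recovery and below saturation.

Let the survival blot settle the next move. If the proteins persist without MG-132, interpret the ratios and use your mix alone in future. If they persist only with it, use the treated samples and keep adding it. If they decline either way, start by shortening the incubation or trying other inhibitors.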